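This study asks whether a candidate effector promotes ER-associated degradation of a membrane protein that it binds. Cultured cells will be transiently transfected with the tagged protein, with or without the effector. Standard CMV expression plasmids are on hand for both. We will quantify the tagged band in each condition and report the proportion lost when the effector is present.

The substrate will be expressed from a weaker promoter, such as SFFV U3, while the effector stays under CMV. Abundant substrate can remain stable despite binding, probably because it swamps cellular degradation factors that added effector cannot supply. Holding total DNA constant, we will establish the lowest reliably measurable substrate level before titrating effector. Results will be reported where further lowering no longer reduces the fraction remaining. Because evidence for this promoter choice is narrow, that same check will determine whether CMV is acceptable in our cells.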